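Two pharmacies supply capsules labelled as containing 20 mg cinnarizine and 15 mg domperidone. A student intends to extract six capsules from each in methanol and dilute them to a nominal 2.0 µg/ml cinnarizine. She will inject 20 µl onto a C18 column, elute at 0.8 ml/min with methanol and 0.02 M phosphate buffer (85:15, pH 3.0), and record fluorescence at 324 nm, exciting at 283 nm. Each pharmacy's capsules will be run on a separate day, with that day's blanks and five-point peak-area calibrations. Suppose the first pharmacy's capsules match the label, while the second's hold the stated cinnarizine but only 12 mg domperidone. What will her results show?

The obvious reading is that she will find matching cinnarizine contents and a 20% domperidone shortfall in the second pharmacy's capsules. Dilution to 2.0 µg/ml cinnarizine gives 1.5 µg/ml domperidone for the first pharmacy and 1.2 µg/ml for the second. Both drugs are detectable by fluorescence under these conditions, and the much more lipophilic cinnarizine is retained longer on C18, so each is measured from its own peak.

Running the pharmacies on separate days could undo the comparison if a change in lamp output or mobile phase were mistaken for a change in content. However, each day's samples are read against that day's calibration, so such a shift affects standards and samples alike and cancels. The remaining error should be roughly a few percent, well below the 20% difference.

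The obvious reading therefore holds. She will find about 20 mg cinnarizine and 15 mg domperidone per capsule for the first pharmacy, and about 20 mg and 12 mg for the second, whose domperidone is 80% of the label claim.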